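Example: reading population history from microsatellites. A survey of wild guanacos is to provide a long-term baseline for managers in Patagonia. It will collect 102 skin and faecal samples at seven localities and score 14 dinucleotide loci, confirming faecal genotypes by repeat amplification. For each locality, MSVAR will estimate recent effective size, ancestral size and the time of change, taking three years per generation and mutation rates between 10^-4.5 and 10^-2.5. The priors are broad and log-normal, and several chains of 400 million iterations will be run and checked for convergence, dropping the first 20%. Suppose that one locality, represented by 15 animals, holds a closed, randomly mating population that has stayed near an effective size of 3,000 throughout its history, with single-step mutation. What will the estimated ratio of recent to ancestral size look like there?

MSVAR assumes a closed, randomly mating population with stepwise mutation, and this locality meets those assumptions. Hidden structure and multistep mutations, the usual sources of false declines, are therefore absent. Fifteen animals supply 30 gene copies at each of 14 loci, enough to reveal a large change but not a subtle one.

Could the priors decide the direction instead? That would be a serious concern if they were narrow and placed recent and ancestral sizes far apart. Here they are broad, allowing decline, stability and growth, and the genotypes should show the allele numbers and size distributions expected at equilibrium. Histories involving a strong change over an informative period will fit poorly. The priors will still shape the tails, because a very recent or very ancient change leaves little trace, but that mainly widens the interval.

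The hundredfold range of mutation rates makes the absolute sizes uncertain, but it scales both together and largely cancels in their ratio. Generation time only converts the date into years, and that date will be poorly defined because there is no event to locate.

The estimated ratio should therefore be of the order of one, with a wide credible interval that includes one. The point estimate may fall a few-fold to either side by chance, and the correct reading is that this locality shows no evidence of a change in size.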